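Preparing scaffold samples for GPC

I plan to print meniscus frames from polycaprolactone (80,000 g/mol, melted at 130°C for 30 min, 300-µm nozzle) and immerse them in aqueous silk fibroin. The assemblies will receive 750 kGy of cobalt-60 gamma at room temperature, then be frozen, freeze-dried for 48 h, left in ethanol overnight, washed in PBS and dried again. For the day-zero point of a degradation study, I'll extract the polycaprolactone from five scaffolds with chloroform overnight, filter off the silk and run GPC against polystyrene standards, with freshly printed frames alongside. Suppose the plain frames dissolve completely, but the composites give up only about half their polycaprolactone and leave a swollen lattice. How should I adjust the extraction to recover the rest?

The swollen lattice is the useful clue, because linear polycaprolactone in struts this thin should dissolve in chloroform overnight, as your plain frames do. Those frames, however, haven't been irradiated. Gamma rays generate radicals in polycaprolactone as well as in silk, causing both chain scission and crosslinking. At 80,000 g/mol, a network can begin forming at roughly one to a few hundred kGy, depending on oxygen and other conditions. Your 750 kGy is well beyond that, so an insoluble fraction of about half is quite plausible. Ethanol mainly induces beta sheets in the silk and wouldn't crosslink the polyester.

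The alternative is that silk physically traps soluble polymer. It would have to hold back half the material overnight, which is unlikely for a porous, freeze-dried matrix. Silk also swells little in chloroform, whereas a swollen lattice retaining the printed shape is just what crosslinked polycaprolactone would give. Some grafting to silk may occur at the surface, but that couldn't readily account for so much mass.

No adjustment to the extraction will recover the rest as intact chains, because it is almost certainly a covalent gel. Longer soaking, heat or another solvent will release only a little remaining soluble material, and anything that dissolves the network will break the chains you want to measure. Your GPC will describe only the soluble fraction, which is biased toward shorter chains and scission products, so it can't serve as the molecular weight of the whole scaffold.

To confirm this, irradiate silk-free frames in water at the same dose and extract them alongside unirradiated ones. At day zero and each later time point, extract to constant mass and report gel fraction corrected for silk, swelling ratio, and GPC labelled as the soluble fraction. If you need whole-polymer GPC, crosslink the silk another way or reduce the dose below a measured gel threshold.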